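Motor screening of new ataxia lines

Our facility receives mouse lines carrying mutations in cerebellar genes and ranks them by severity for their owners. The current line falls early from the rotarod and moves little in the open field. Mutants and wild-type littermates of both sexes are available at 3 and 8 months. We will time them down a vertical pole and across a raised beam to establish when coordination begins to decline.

1. Plan two-sided tests, because impaired mice can finish first. Among Huntington's models, BACHD and young N171-82Q mice can outpace controls despite rotarod deficits, whereas heterozygous zQ175 mice can be slower. Sliding, poor braking and urgency to leave a height are possible but untested explanations.
2. Pilot each task at each age with previously untested animals. Findings differ between laboratories and may not carry over to ataxia lines.
3. Place each mouse head-up on a rough rod, 15 mm wide and 80 cm long. Train on one day and film five trials the next, at least 30 minutes apart to limit fatigue. Film the beam crossings too.
4. Score starting latency, turning time and total time separately, and count slides, falls and beam slips. This step matters most, since a stopwatch alone rewards a mouse that loses its grip.
5. If you average the four shortest trials, also analyze controlled descents alone and report exclusions by genotype. Selecting short trials can select slides.
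6. Repeat the comparison using only mutants within two standard deviations of mean wild-type weight, to see whether body size explains the gap.
7. Compare times with rotarod performance, slips, climbing frequency and grip strength divided by body weight, since raw grip flatters heavy animals. Never rank a line as better coordinated when it is quicker but makes more errors.
8. For later treatment work, prefer the measures in step 7 as primary endpoints because they are easier to interpret. Define rescue as movement toward wild-type values, even if that means slowing down. For 80% power at a two-sided alpha of 0.05, allow about n = 16σ²/(fΔ)² mice per group, where σ is the pilot standard deviation, Δ the genotype gap and f the fraction rescued. Estimate these by sex, since pooling can inflate variance.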